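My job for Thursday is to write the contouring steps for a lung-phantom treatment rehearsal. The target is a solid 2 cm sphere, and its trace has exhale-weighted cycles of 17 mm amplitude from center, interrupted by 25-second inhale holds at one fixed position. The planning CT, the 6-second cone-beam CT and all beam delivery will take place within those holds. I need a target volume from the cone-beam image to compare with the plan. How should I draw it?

The large amplitude makes me stop and think first. When a small phantom target moves a long way and lingers at exhale, a 6-second scan can show little more than the target itself, and much of the motion envelope goes missing. That probably happens because briefly occupied positions get too few projections. If we were treating through those cycles, I would want a scan of about 60 seconds and a volume defined on 4DCT.

But we will image and treat in the same reproducible hold. The sphere stays in one place for the entire acquisition, and it is in that place whenever the beam is on. Its travel between holds forms no part of the volume I need. The fast scan is the right choice, and it fits comfortably within 25 seconds.

That leaves me with the ordinary procedure.

1. I will start the acquisition once the trace reaches its plateau, so that the scan finishes within the hold.
2. I will register the image to the breath-hold planning CT on the phantom body, which keeps any offset of the sphere visible.
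3. I will segment the sphere with a −600 HU threshold.
4. I will go through the slices at level −375 HU and width 625 HU, removing any holder material that the threshold picks up and tidying the edge.
5. I will compare the contour's center and volume with the planned target, using our usual tolerances. A sphere of 1 cm radius has a volume of about 4.2 cc, which gives me a quick check on the segmentation.

A compact, round contour is exactly what I should see, because the target really is still. I have no reason to add a slow scan or stretch the outline along the breathing path. I will use the 6-second contour and apply our normal breath-hold margin.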